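Does a positive signal tell you what produced it? Immunologists can detect a transgene's RNA in thymus cell types that aren't supposed to make its protein. Possibly they are seeing RNA from the noncoding strand, which ordinary PCR cannot distinguish from the message. A detector that accepts two things can make one seem more widespread.

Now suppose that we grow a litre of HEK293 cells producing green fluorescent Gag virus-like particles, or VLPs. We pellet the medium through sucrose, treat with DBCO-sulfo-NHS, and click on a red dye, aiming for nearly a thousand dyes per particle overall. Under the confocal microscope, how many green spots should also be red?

Our average doesn't distinguish among carriers, so it can promise too much for any particular one. VLP-bound dye is our true message. The unwanted strand's counterpart is dye on extracellular vesicles in the pellet. Forget them, and you'll predict red on every green spot.

Expect about one in twenty. You couldn't deduce that number, but in this system vesicles take nearly all the dye, despite budding from the same cells. So count double positives over all green spots. Compare the red-only share of spots with the vesicle fraction from particle tracking, since agreement suggests that nearly every vesicle is labelled. And before crediting VLPs with the bulk signal, label matched mock-transfection vesicles and ask whether they alone account for it.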